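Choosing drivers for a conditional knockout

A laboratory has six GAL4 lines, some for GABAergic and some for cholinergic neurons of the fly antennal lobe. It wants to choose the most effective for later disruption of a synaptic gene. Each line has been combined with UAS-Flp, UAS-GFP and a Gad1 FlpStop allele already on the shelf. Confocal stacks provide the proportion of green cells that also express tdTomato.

The usual approach ranks drivers by red fraction, but this confounds recombination with the reporter's location. A UAS reporter inside Gad1 can remain entirely dark in cholinergic neurons, possibly because they silence that locus. Good drivers would be rejected.

Predict labelling for every combination of locus and cell type, and compare drivers using a host gene expressed in all their targets. Treat red fractions as lower bounds on inversion. Before declaring a dark allele faulty, test it with nSyb-GAL4 and UAS-Flp. The evidence covers few loci, so verify each prediction.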